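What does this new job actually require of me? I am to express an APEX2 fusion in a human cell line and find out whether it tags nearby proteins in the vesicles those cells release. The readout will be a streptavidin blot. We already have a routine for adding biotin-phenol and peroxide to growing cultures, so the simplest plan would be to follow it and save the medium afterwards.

That order is the weak point. In HEK293 cells overexpressing APEX2-GABARAP, dish treatment biotinylates the cells but gives nothing detectable in their vesicles, whereas pelleted vesicles do label. For my construct, I will treat the dish route as unverified, however good the cell lysate looks. I will therefore draw off the medium untreated, clear it, concentrate it tenfold and precipitate the vesicles with polymer. Then I will give the intact pellet biotin-phenol and peroxide, quench, and blot it beside a no-peroxide pellet, keeping the cells for a separate reaction.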